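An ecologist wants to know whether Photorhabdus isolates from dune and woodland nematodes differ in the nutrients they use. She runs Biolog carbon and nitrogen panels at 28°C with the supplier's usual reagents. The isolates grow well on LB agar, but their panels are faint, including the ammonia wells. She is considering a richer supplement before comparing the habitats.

**1. What should she change first, and why?**

She should exchange the standard fluid, IF-0a, for ammonium-free M9 salts. There is a report that IF-0a impairs growth and respiration in this genus. If she varies only supplements, she may mistake inhibited cells for cells with unusual nutritional needs.

**2. What belongs in the new fluid besides dye?**

Carbon panels need organic nitrogen, starting with 0.05% Casamino Acids, because tested Photorhabdus strains failed to use inorganic sources. For the same reason, ammonia wells may stay faint in a working assay. Nitrogen panels need 20 mM mannose and no Casamino Acids, which would supply nitrogen to every well.

**3. How can she tell whether this suits her isolates?**

Very few strains have been examined, so she should compare the two fluids directly, supplying both supplements and holding dye and inoculum constant. A weaker IF-0a signal implicates that fluid. She should then titrate Casamino Acids, choosing the lowest level that gives strong color with mannose and little without it.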